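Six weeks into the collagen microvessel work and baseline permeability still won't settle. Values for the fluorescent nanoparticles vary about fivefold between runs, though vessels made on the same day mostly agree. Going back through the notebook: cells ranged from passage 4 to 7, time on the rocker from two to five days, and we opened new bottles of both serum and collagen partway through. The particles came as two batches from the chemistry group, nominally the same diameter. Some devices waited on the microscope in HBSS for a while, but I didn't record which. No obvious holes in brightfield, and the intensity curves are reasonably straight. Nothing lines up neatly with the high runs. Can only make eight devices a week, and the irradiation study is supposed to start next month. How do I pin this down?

My best bet is vessel maturity, followed by the HBSS wait, then particle batch.

1. Standardise on one passage, four days of rocking and single serum, collagen and particle lots. Image promptly in warm medium with matched reservoir heights, since pressure drives particle flux.
2. Compare both particle batches now by DLS in assay medium, and spin-filter for free dye.
3. Include spectrally distinct 70 kDa dextran in every vessel. If both tracers vary, suspect the barrier or pressure. Otherwise, suspect the particles.
4. For two weeks, split each eight between two and five days of rocking, measured immediately or after an hour in HBSS.

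Use week three to repeat the best condition, testing serum and collagen lots if variation persists. Since same-day vessels agree, irradiation can still start with four randomised shams and four irradiated vessels per run.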